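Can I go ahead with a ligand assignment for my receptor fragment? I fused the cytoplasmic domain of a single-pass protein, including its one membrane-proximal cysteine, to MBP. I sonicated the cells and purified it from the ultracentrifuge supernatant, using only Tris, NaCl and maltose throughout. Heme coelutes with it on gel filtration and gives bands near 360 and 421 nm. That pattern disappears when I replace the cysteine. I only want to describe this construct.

A heme spectrum reports the ligands present under the conditions in the cuvette. For membrane fragments held in micelles, that matters because detergent can remove a ligand while heme remains bound, making a second detergent worth checking. Your domain was purified from the soluble fraction and never met detergent, so that concern does not apply.

Read the spectrum as usual. Those bands suggest a thiolate plus a nitrogen donor, and the mutant supports your cysteine as the thiolate. Report that assignment for the construct, with electron paramagnetic resonance as confirmation.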